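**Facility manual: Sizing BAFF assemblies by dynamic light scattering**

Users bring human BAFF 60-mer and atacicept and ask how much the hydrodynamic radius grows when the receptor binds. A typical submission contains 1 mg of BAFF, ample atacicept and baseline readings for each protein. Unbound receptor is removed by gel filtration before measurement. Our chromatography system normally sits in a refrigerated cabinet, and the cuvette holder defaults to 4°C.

The natural first attempt is to bind on ice, spin away anything cloudy and purify the liquid. With this pair, that leaves essentially only free atacicept. The complex precipitates in the cold, and although it looks ruined, it redissolves as intact, coated particles at room temperature.

1. Bring the column, running buffer, collector and cuvette holder to room temperature. Any cold stage risks precipitating the recovered complex.
2. Exchange both proteins into 20 mM HEPES pH 8.2, 130 mM NaCl. Behavior in PBS has not been established.
3. Calculate receptor mass as ligand mass × 2.5 × (receptor dimer molecular weight / ligand subunit molecular weight). For 1 mg BAFF, use 10–11 mg atacicept in about 350 µl total, since dilute mixtures may precipitate less fully.
4. Cool a small portion until cloudy, then let it warm. Continue if it clears. Only persistent cloudiness justifies turning to dilution, extra receptor or a monovalent binder.
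5. Leave the remainder on ice for one hour and centrifuge briefly at 4°C. This separates the complex from much of the free receptor. Working at room temperature throughout is also reasonable, but sends more receptor onto the column.
6. **Retain the pellet and dissolve it in the same buffer at room temperature.** This step determines whether you have any complex to measure. Test the supernatant for BAFF before discarding it, and perform any further spin unrefrigerated.
7. Run a 24 ml Superdex 200 Increase column at 0.6 ml/min. Collect the peak preceding free receptor and measure its scattering without putting it on ice.
8. Confirm both components by SDS-PAGE. Because early elution does not exclude aggregates, also stain a 20 µg/ml sample with 2% uranyl formate. Expect diameters near 340 Å, against 220 Å for BAFF alone.

Experience with this purification is limited, and its yield and mechanism are unknown, so check each batch.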